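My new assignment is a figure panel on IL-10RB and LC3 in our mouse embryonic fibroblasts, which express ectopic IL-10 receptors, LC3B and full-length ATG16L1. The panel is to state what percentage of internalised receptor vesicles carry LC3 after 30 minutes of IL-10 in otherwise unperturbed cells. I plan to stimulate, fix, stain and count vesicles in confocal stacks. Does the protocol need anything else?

I expect very little overlap. That would be a problem if I were comparing ATG16L1 genotypes, and I would then pretreat with bafilomycin A1 to get enough signal. But this panel asks about unperturbed cells, so a small number is a valid answer, and the drug would change the quantity I am meant to measure. I will use IL-10 alone, score each cell's LC3-positive fraction of receptor vesicles, and shift one channel to estimate chance. That percentage goes in the panel, however low, with the chance level and vesicle counts beside it.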